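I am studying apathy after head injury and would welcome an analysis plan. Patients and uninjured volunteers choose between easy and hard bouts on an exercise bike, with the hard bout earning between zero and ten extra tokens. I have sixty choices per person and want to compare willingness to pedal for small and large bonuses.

Start by finding anyone who chose hard all sixty times. Such riders can be overrepresented among patients, making that group look eager for small bonuses while disguising a deficit at large ones. A mixed model may not fix this. The evidence varies across labs, so count them in your own groups and compare with Fisher's exact test. Report identical models with and without them, choosing the primary one beforehand. Exclusion itself pulls means down, so if conclusions change, describe both how often riders were inflexible and how the remaining riders differed.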